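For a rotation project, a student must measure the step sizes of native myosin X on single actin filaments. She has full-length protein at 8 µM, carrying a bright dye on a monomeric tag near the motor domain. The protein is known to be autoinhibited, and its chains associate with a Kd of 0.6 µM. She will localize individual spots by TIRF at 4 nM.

**Question 1. Equilibrium predicts about 1% dimer at 4 nM. Why might she still see many runs?**

Her stock is about 82% dimer, and dilution does not split dimers instantly. The fraction declines as f(t) ≈ 0.01 + 0.81 exp(−k_off·t), so early movies can contain far more dimers than equilibrium allows.

**Question 2. Should an estimated off-rate, or autoinhibition, persuade her to add a zipper or cargo first?**

No. Kd does not determine k_off, and estimates using typical on-rates are too uncertain to justify abandoning the native protein. An uninhibited minority can provide enough runs.

**Question 3. What should she do at the bench?**

She should finish the chamber first, then dilute from 8 µM and load immediately, repeating this for each chamber. After confirming motility at 1 mM ATP, she can resolve steps at about 2 µM ATP. Because the dimer lifetime is unknown, she should track runs per actin length per minute in unbleached fields, and test a dilution left standing. Fewer runs from it would suggest that stock dimers carry over.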